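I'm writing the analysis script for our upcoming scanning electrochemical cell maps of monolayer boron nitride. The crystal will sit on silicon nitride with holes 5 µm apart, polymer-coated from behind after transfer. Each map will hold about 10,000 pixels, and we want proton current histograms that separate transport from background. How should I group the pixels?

Grouping amounts to deciding which positions have a route to the collector. When a permeable membrane rests on a barrier with holes, that route can include a horizontal stretch wherever the two have parted.

Your coating step can raise wrinkles that provide such stretches. A simple split into "hole" and "substrate" would give the background a high tail, and trimming that tail would delete transport.

Supported wrinkles that reach a polymer-backed hole can pass real current, probably along trapped water, though few examples are known. Build your masks from atomic force height and adhesion maps taken after coating, extending to neighbouring holes. Histogram log current in five groups: flat support, supported wrinkles, and the wrinkled, rim and featureless areas over holes. Use only the first as background, and have the script flag supported activity as possible leakage when no wrinkle joins it to a hole.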